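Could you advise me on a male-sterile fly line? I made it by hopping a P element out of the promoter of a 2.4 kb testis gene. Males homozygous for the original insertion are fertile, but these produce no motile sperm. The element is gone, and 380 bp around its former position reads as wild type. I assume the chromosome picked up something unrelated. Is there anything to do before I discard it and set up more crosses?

Keep the line, because a clean excision site can coexist with an indel of a few bases 1–2 kb away. How often this happens is unknown. Using homozygous males, amplify overlapping fragments spanning the entire gene, its promoter and at least 2 kb each way from the site. Sequence every fragment, since such indels leave bands looking normal. Do the same for the original insertion stock so that you can set aside inherited polymorphisms. Confirm any new change, however small, with a separate PCR. Until then, the cause of the sterility remains open.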